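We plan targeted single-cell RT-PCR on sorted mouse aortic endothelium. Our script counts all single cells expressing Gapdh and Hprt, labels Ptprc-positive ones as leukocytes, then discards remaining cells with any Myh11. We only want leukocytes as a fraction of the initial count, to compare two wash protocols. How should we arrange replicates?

Best answer: An absolute marker rule can silently remove real cells, and replication won't repair that. Requiring the marker GL7, for instance, misses some B cells with mutated antibody genes. Aortic endothelium can be weakly Myh11-positive throughout, so counting it takes a threshold set against smooth muscle and confirmation from both lineages' genes.

But that bias needs the discarded cells to affect your number. Both your numerator and denominator are fixed before the Myh11 step, so even losing every endothelial cell there changes nothing.

Keep the script. Split each independent preparation between the washes, balance them across runs, and compare the paired fractions, treating preparations as your replicates.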